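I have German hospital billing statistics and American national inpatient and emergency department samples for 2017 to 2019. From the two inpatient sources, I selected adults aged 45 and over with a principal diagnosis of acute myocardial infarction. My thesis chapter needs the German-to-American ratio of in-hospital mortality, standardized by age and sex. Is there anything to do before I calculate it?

Yes, bring in your emergency file. Germany normally bills deaths soon after arrival as inpatient stays, while American hospitals may bill them as outpatient visits, so your selection penalizes Germany.

Count American emergency deaths without admission that list infarction first, E. Add them to both inpatient deaths, D, and cases, N, giving (D + E)/(N + E), with sampling weights applied. Do not add patients transferred or released alive. Expect very few extra cases but roughly a tenth of all American deaths. Keep Germany at D/N, standardize, and report the original and corrected ratios.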